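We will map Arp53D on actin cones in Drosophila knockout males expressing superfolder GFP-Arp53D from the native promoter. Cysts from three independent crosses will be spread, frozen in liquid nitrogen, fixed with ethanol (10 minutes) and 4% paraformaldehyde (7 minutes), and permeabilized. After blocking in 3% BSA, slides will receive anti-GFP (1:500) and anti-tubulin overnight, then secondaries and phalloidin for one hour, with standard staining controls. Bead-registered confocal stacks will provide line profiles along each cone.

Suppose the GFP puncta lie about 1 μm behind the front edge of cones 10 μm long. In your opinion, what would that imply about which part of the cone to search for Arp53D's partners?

Let's follow the protein from fly to line profile. We start with native-promoter expression and no untagged competitor, so overflow onto spurious sites is unlikely. Freezing and ethanol may then lose soluble protein and clump what remains before paraformaldehyde locks it in place. Could that make our puncta? It could turn a smooth band grainy, but to mislead us about the region it would have to move protein several micrometres to the same spot in cone after cone, which is implausible.

Next we add antibodies, which could stick nonspecifically or miss protein buried in dense actin. Staining controls, including GFP-free testes, would expose sticking. Poor penetration could hide some interior signal, but the slender rear should be at least as accessible as the front, so we are unlikely to be missing a dominant rear pool.

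Finally we measure position. With bead registration and roughly 0.25 μm lateral resolution, we can easily separate the front tenth of a cone from its middle or tail.

So we should search the broad leading region, facing away from the nuclei, where actin forms a branched meshwork, ahead of the trailing parallel bundles. Arp2/3, cortactin and myosin VI are sensible first candidates, although sharing their neighbourhood does not establish binding.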